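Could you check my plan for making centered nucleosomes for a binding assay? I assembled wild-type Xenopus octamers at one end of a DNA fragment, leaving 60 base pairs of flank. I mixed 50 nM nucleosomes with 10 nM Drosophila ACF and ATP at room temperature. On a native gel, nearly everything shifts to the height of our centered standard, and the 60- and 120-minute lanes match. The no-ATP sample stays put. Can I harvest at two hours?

A hasty harvest would mistake an intermediate for the product if your nucleosomes had one defective acidic patch, with the intact one facing the flank. With scarce ACF, those particles can linger centrally and take days to approach the far end.

Your octamers are wild type, however, so both patches work and centering is the expected outcome. You do not need a multi-day course. Scale up at the same concentrations, stop at two hours, and run an aliquot beside your standard. Check the centered fraction, then purify the nucleosomes for your assay.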